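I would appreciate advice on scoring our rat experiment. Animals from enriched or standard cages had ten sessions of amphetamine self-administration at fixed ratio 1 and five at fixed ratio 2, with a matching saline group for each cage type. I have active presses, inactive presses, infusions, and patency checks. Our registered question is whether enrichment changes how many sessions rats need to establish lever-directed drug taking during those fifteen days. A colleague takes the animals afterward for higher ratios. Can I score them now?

Find the first session at which each rat meets both acquisition criteria, and use that as its outcome. Working from day three in rolling three-session blocks, require active presses to average at least double the inactive presses. Also require mean infusions to exceed the upper 95% confidence limit for the matching saline group on those days. Calculate it as mean + t × SD/√n, with n controls and n − 1 degrees of freedom.

Remove catheter failures. Keep rats that have not qualified by day fifteen as censored observations, and compare the cage types with time-to-event curves and a log-rank test. Run the saline animals through the same scoring to see how often they pass without drug.

Closing the scoring this early causes trouble when the question is how many animals ever acquire. Rats with high intake and no lever preference may begin discriminating at higher ratios, and omitting them can overstate a group difference. Your registered question concerns speed, however, so a delay is the very thing you are measuring. Go ahead and score them now.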